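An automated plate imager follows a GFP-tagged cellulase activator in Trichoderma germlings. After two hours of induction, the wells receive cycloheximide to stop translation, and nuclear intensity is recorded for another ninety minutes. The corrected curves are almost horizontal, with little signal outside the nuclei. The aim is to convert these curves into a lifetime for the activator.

The detected molecule is GFP, whose compact fold can survive the destruction of its partner. Let I be nuclear intact fusion and G be nuclear fluorescent fragments. Once GFP has matured, brightness is proportional to I + G.

Without synthesis or transport of the fusion, degradation at rate k gives dI/dt = −kI. If a fraction p of tags survives, and fragments leave or decay at rate e, then dG/dt = pkI − eG. Adding gives:

d(I + G)/dt = −(1 − p)kI − eG.

With p near one and e near zero, brightness stays constant whatever k is, and the cytoplasm stays dark. Such retention appears plausible in Trichoderma, although the evidence is indirect.

We must therefore measure I separately. Freeze matched wells at each imaging time, extract cold with protease inhibitors, and run an anti-GFP Western blot resolving full-length fusion from 27 kDa GFP. Use nuclear fractions for nuclear amounts. Full-length signal divided by all GFP-specific signal estimates I/(I + G). Only if this stays high does brightness approximate I. Fit k to the unsaturated, loading-normalized full-length band.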